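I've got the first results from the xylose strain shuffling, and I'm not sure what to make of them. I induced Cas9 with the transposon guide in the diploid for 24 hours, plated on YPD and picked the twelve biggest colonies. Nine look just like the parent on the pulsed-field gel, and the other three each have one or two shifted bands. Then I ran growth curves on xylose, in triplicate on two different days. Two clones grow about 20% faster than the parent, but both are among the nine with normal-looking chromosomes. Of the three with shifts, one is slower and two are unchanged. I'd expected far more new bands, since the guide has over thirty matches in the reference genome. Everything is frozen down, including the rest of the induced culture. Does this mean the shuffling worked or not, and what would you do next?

It probably worked, since three altered karyotypes in twelve is well above what you'd expect spontaneously. Picking the biggest colonies favoured the least damaged cells, and most cuts are repaired without a visible rearrangement anyway. Expect only a few changes per clone even after longer induction, probably because cutting drives loss of a single Cas9 copy and those survivors stop changing. Next time, try two to four hours.

Your two faster clones could carry changes the gel misses, such as loss of heterozygosity, small amplifications or aneuploidy. Cure the guide plasmid, retest them against several uninduced parent colonies, and if the advantage holds, sequence both with the parent, ideally with long reads. Check the copy number of the xylose genes first, as these can amplify without Cas9. If either has lost Cas9, keep it, but score that event separately, since induction selects for it.

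Meanwhile, put the frozen culture through three to five xylose transfers in replicate, alongside an uninduced control, and pick from xylose plates. That searches far more variants and shows whether shuffling beats ordinary adaptation.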